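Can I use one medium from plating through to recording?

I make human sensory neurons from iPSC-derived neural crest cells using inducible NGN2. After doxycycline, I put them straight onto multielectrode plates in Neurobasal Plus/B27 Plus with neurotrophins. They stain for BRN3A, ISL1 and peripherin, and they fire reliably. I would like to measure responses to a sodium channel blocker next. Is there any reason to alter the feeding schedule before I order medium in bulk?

You can keep your schedule and place the order.

The timing of Plus becomes a concern when someone wants forebrain neurons. Just after NGN2 induction, cells are still open to regional cues, and going directly into Plus raises posterior genes such as HOXA1 while reducing the cortical marker TBR1. For that purpose, one patterns before doxycycline and spends the first week after replating in standard Neurobasal with retinoid-free B27.

You are making sensory neurons, so there is no forebrain identity to protect and no need for that extra week of different medium. Your markers also fit your goal. Peripherin would be unwelcome in a cortical preparation, but together with BRN3A and ISL1 it is just what you should see.

Carry on with your normal feeds and batch staining. Once firing is stable, record a baseline, apply your concentration series alongside vehicle wells, and express each response relative to that well's baseline. Keep the interval between feeding and recording constant, and repeat across independent differentiations.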